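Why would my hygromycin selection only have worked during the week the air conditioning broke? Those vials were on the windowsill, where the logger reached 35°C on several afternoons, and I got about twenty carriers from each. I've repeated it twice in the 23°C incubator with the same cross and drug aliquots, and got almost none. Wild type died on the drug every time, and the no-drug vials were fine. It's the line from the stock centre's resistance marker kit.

Most likely the hot afternoons heat-shocked your larvae and boosted the resistance gene. These markers commonly use the Hsp70 promoter, which is strongly induced at 35°C but only weakly active at 23°C. That basal expression can be enough for G418 yet too little for hygromycin, so carriers die along with wild type. Check the construct map to confirm the promoter.

Plan on heat shocking. Set up the cross at 25°C and, 24 hours later, put the vials in a 37°C water bath for 30 minutes. Submerge them three quarters of the way, which heats eggs and larvae while helping the parents survive. Repeat on days 3, 5 and 7, then remove the parents.

The less likely explanation is that sun and heat weakened the drug enough to spare carriers while still killing wild type. One experiment separates the two, with wild-type and no-drug controls for each condition:

- Keep one set unshocked on your current dose.
- Give a second set the same dose plus the shocks. Rescue here points to induction.
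- Try three quarters, half and a quarter of your dose, with and without shocks. Around 35 to 45 µg/mL of food is a typical starting range, so check your dilution too.

The need for induction can vary with insertion site, but lowering the dose alone risks escapers. Choose the lowest dose that kills all wild type and spares carriers. A heterozygote crossed to wild type should give about half as many adults as equally shocked no-drug vials. Confirm a few survivors by PCR. If yields stay poor or heat would confound your experiment, try the kit's G418 line or a constitutive promoter.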